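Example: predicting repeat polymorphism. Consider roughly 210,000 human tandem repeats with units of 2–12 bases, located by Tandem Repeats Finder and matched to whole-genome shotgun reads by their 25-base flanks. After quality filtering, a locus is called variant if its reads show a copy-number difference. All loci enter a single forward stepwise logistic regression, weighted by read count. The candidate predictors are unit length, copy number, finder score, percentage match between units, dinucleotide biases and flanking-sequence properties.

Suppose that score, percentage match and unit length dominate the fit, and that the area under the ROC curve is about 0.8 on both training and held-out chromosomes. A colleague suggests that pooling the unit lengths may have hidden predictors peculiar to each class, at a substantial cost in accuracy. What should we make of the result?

I picture a repeat as the replication fork passes. Its new strand briefly lets go, reanneals out of register, and leaves a loop that is either repaired or inherited. Longer, purer arrays offer more ways to mispair, whether the unit has two bases or twelve, while unit length affects loop formation and repair. Score, percentage match and unit length capture just those things.

Could pooling hide something? Particular motifs form hairpins, and larger loops escape mismatch repair differently, so slopes may vary between classes. A substantial cost would require strong or opposing effects across many loci, however. Length and purity act in the same direction throughout, and unit length is already included, so I expect modest refinements.

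I also follow the molecule into sequencing, where it reveals variation only if enough reads span both flanks. Sparse coverage misses some variants, but weighting softens this, and the remaining noise should mostly depress performance.

I would accept the model as a useful predictor of observed polymorphism, with the held-out 0.8 arguing against overfitting. Separate models will probably add little. Comparing them with the pooled model within each unit length on held-out chromosomes would measure the gain, but nothing here suggests a substantial loss.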